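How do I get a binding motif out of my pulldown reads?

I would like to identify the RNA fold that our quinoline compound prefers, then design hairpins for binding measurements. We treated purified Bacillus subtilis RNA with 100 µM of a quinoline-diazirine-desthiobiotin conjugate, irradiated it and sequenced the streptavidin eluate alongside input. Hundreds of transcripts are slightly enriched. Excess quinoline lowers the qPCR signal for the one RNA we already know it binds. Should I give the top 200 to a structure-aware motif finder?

The usual route is to rank by enrichment over input and search the leaders for shared features, but that assumes the quinoline chose those RNAs. Your desthiobiotin and linker were present under the lamp and may have made weak contacts that became covalent. You could end up modeling their preferences while real targets go unnoticed. Competition at one RNA can succeed despite all that background.

Rebuild the list before searching it.

1. Make a quinoline-diazirine with a small terminal alkyne, for instance using 4-pentynoic acid NHS ester on an amine. Make its quinoline-free counterpart too.
2. Give each compound 30 minutes with 5–10 µg of refolded RNA, saving an input aliquot. Irradiate for 15 minutes at 365 nm and ethanol-precipitate.
3. Now install the tag using 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate at 37 °C for one hour. Reprecipitate. This is the decisive change, and it justifies sacrificing around half the sample.
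4. Denature, bind to streptavidin for an hour, and wash twice each in 1% SDS, 50 mM NaCl buffer and 500 mM NaCl buffer. Elute for five minutes at 95 °C in 95% formamide with 10 mM EDTA, then column-purify.
5. Try 10–100 µM probe, assaying your known binder and two unrelated RNAs. Percent input is 100 × f × 2^(Ct_input − Ct_pulldown), where f is the fraction saved. Pick the dose with the best binder-to-unrelated ratio.
6. Sequence triplicates against the quinoline-free counterpart, depleting rRNA if messenger RNAs matter. Begin with log₂ fold change above 0.5 and adjusted p below 0.05.
7. Keep hits that free quinoline displaces while unrelated RNAs hold steady. Search those for motifs, using similarly abundant unenriched transcripts as background.

The tag effect has been established for only one ligand–riboswitch pair. You can probe it in your system by checking how much RNA a quinoline-free version of your current conjugate captures.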